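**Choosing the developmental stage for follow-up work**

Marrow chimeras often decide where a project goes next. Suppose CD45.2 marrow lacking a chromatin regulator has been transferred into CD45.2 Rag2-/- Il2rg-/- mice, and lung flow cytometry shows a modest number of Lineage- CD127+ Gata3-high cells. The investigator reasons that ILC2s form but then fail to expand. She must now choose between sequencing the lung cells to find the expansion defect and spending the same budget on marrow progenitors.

The choice depends first on whose cells are in the lung. This host strain can carry immature ILC-like cells, including Gata3-high ones, without any transplant. If the mutant marrow yields nothing, sequencing would compare host cells with wild-type ILC2s, and their differences would be wrongly attributed to the regulator. The host population has been described only by flow cytometry of unirradiated lungs, and some laboratories do not find it, so each colony needs its own check.

Begin by making hosts distinguishable from all donors, through a congenic allele or reporter, where breeding allows. Prepare three equally conditioned groups that receive mutant marrow, wild-type marrow or no cells. Irradiation cannot be trusted to erase the background. A suitable schedule is 200 cGy twice, four hours apart, followed by two million marrow cells a day later and side-by-side staining after six weeks.

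The decisive step is to take Lineage- CD127+ Gata3-high RORγt- events and demand ST2 and CD25 as well, since the residual cells express neither. Confirm that the no-cell group leaves this gate practically empty while wild-type marrow fills it. Record both absolute numbers and frequencies, and establish engraftment separately from donor B or T cells.

If the mutant gives double-positive cells well above background, it can make ILC2s, and those are the cells worth profiling. If it engrafts but gives none, postpone lung sequencing. Any remaining Gata3-high cells may belong to the host, may be stalled donor cells, or may be donor cells that need the regulator to express these receptors. The result is inconclusive until they are traced by label or sorted and genotyped, however reproducible their frequency.

Mixed chimeras can then size a partial defect, although CD45.1 competitors leave mutant and host indistinguishable. Calculate CD45.2/CD45.1 ratios of counts and marker intensities within each animal's mature gate. Because either marrow may engraft better, judge these against wild-type CD45.2 plus wild-type CD45.1 chimeras conditioned and harvested alike.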